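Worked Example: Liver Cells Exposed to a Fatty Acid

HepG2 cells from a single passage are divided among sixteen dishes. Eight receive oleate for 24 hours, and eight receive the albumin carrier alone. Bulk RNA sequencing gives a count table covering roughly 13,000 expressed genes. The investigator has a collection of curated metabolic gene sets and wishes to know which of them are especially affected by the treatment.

Before selecting a permutation scheme for gene-set enrichment analysis (GSEA), plot the gene scores against abundance. Normalize by the median-of-ratios method and compute each gene's signal-to-noise ratio, SNR = (μ1 − μ2)/(σ1 + σ2), from the group means and standard deviations. Arrange the genes by mean count and draw thirteen boxplots of about 1,000 scores each. Some widening below a few tens of reads is normal. Widening that continues across the plot reveals read-count bias.

Alongside the plot, estimate dispersions by giving edgeR the raw counts. The risk is high at 0.01 or below and slight near 0.3. Cell lines often fall between these values, where the plot should decide.

Eight dishes per group would ordinarily justify phenotype permutation. When dishes are nearly identical, however, counting noise accounts for much of their variation, and abundant genes score far higher than scarce genes with the same fold change. A few can dominate a set. Mixing the labels destroys their large scores, so the set beats its null distribution even if it holds no more changed genes than chance would supply.

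If the plot shows bias, rank all 13,000 genes by signed SNR and run preranked GSEA with gene-set permutation. Select the classic, unweighted statistic, which considers only positions in the list. If the plot is flat and most dispersions exceed 0.1, phenotype permutation is still a reasonable choice.

Next, inspect the leading edge of each significant set, meaning the genes that drive its enrichment score, for dependence on a few high-count members. As an optional control, analyze random sets of the same sizes. Almost none should achieve a false discovery rate below 0.05.

Finally, retest the principal findings with camera, a competitive test that allows for correlation between genes. Such correlation exaggerates significance under gene-set permutation, and random sets cannot expose it. Neither permutation scheme is known to control errors better overall.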